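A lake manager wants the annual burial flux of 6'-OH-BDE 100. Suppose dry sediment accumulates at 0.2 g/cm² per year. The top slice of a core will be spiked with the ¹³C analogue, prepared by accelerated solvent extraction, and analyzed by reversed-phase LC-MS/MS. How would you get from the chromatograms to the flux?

**1. What would routine integration miss?**

It misses a second, slightly earlier peak that both analyte and label give, a pattern known from one laboratory's hands-on work.

**2. How is the concentration obtained?**

Use the label to find both peaks in each run. Divide their combined native area by their combined labeled area, and read concentration C, in ng/g, using identically integrated standards.

**3. What should the manager receive?**

Measure relative recovery in spiked sediment, expecting about half despite summing. Give the manager that recovery and the flux, 0.2 × C ng/cm² per year.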